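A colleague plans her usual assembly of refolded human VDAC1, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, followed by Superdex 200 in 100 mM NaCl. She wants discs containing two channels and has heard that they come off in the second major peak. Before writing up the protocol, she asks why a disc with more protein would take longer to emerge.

She has the order right, but its cause is unproven. Two-channel discs trail one-channel discs here, emerging about where mostly one-channel discs made with the smaller cMSP1D1ΔH5 do. The second barrel may push lipid out of a belt of fixed length, making the particle more compact. Alternatively, existing dimers may be enclosed with too little lipid. Her protocol should offer these only as possibilities, and base copy numbers on counting, as by cryo-EM, since position alone misleads. Neither explanation changes her choice. She should collect the peaks separately and use the second.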